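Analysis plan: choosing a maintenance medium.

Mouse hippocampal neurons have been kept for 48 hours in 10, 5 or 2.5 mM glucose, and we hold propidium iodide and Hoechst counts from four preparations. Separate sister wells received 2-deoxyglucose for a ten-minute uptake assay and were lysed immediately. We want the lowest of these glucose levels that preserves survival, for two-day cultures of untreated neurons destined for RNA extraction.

Glucose that suffices alone can become inadequate when neurons face prolonged competition from 2-deoxyglucose, even at a ratio tolerated at higher concentrations. Here, neither the survival wells nor the future cultures receive it, so the ordinary glucose titration answers the question.

We will divide propidium iodide-positive counts by Hoechst-positive counts, average wells within each preparation, and estimate paired differences from 10 mM with confidence intervals. We will adopt the lowest concentration without a meaningful rise in death, keeping plating density and medium volume unchanged.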